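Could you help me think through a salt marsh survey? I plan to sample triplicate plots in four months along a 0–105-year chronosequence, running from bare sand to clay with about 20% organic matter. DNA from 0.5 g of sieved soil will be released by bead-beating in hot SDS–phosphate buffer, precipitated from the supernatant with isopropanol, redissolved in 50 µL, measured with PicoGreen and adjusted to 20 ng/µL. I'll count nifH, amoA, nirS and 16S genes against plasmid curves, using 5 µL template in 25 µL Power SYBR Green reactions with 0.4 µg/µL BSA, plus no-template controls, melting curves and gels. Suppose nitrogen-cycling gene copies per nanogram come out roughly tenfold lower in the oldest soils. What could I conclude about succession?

Let's follow a DNA molecule out of the oldest soil. Hot SDS and phosphate release it along with plenty of humic material. Isopropanol brings both down, and we redissolve them together in 50 µL, with no purification in between. Our molecule then enters the reaction still surrounded by substances that inhibit polymerase, bind magnesium and quench SYBR fluorescence. A molecule from bare sand arrives in much cleaner company, and the plasmid standard is cleaner still. The interference therefore follows the very gradient we want to study.

Is it large enough? A tenfold deficit is only about 3.3 cycles, which we would get if amplification fell from 2.0 to roughly 1.8-fold per cycle over 25 cycles. Crude extract from soil with 20% organic matter can easily do that, or stop the reaction entirely. BSA and dilution to 20 ng/µL help, but we are still loading 100 ng, a fifth of the reaction volume, and cannot assume they suffice. Blanks, melting curves and gels could all look perfect, because they check contamination and product identity.

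Our denominator matters too. Humics can distort PicoGreen readings, and older soils contain more DNA overall, including plant and fungal DNA. Copies per nanogram could fall while copies per gram rise. A parallel fall in 16S would point to inhibition or this dilution, although dividing by 16S won't reliably correct it, since assays differ in their sensitivity to inhibitors.

So we could not yet conclude that nitrogen cyclers decline with succession, because inhibition alone could produce the whole difference. We should purify the extracts with an inhibitor-removal column, requantify them, and test tenfold and hundredfold dilutions from every age, looking for about 3.3 cycles per step. A known spike should also amplify within roughly half a cycle of its value in water. If the decline survives, we can report lower relative gene abundance in older soils, alongside recovery-corrected copies per gram of dry soil.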